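Any measure that grows with an incidental property will overrate samples that have a lot of it. The MRI index called ALPS is meant to capture water moving beside brain vessels. Left–right nerve fibres boost it as well, so wiring can pass for better fluid movement.

Total LysoTracker Deep Red fluorescence is tempting as a stress gauge for tumour spheroids. Because the dye labels living outer layers, a big healthy spheroid would be rated more stressed than a small, drug-treated one.

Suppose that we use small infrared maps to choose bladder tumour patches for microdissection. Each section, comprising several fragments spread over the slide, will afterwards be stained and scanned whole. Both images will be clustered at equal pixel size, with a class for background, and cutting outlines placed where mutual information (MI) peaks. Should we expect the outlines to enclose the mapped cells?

The competing windows differ in a property unrelated to identity, and any credit for it can outweigh a weak true signal. As fibres inflate ALPS and bulk inflates fluorescence, patches of glass can inflate MI, which counts a tissue cluster on glass as a match. Expect some outlines to stray toward fragment borders, background class notwithstanding, and to collect the wrong cells. Unlike crossing fibres, glass should stay in the calculation, because empty matching empty is useful evidence.

1. Label background 0 in both images, from raw integrated absorbance and from near-white pixels after glass colour subtraction.
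2. At each position, calculate MI, the fraction m that is background in one image alone, and the fraction b that is background in both.
3. Maximize restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), with α = 0.25 and no last term when b = 0. This lightly penalizes tissue–background pairs and leaves tissue correspondences unconstrained.
4. Before cutting, confirm matching internal structures, small m and a stable location for α between 0.2 and 0.4.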